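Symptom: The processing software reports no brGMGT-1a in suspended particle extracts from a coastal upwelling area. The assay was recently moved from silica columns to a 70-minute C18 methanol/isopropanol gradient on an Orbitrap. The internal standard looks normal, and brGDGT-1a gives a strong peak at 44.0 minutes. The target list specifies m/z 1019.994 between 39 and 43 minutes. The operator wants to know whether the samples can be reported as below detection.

Likely cause: The window closes too soon. Bridged isoprenoid tetraethers run ahead of their unbridged counterparts on C18, but brGMGT-1a should be sought slightly behind brGDGT-1a, as a doublet delayed by around 0.4 and 0.7 minutes.

Remedy: Withhold the non-detections and reprocess.

1. Display m/z 1019.994 at about 3 ppm from 44.0 to 45.0 minutes. Look near 44.4 and 44.7, including beneath the brGDGT-1a tail, and then survey the whole run.
2. Obtain MS/MS on every candidate, reinjecting if necessary. The isomeric brGDGT-1b easily sheds an entire alkyl chain, whereas the bridged compound resists this. Position and mass alone are insufficient.
3. Inject a characterised brGMGT-containing extract on the old and new methods and compare the distributions. Reset the window from your own offsets, because the suggested spacing derives from only one method.
4. Integrate both verified peaks, combining the protonated, ammonium and sodium ions where present, and divide by the internal standard response. Do not assume that either peak corresponds to a particular isomer on silica.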